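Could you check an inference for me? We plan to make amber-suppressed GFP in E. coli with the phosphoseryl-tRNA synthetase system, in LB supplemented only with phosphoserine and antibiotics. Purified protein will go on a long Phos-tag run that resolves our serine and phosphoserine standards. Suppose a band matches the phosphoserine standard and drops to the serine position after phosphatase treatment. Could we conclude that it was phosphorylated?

Your plan resembles one that can mislead, in which a separation is tuned on one pair of molecules and then trusted for a substitute. Trouble requires a species that the tuning never included. The CH2 phosphonate analog of phosphoserine is such a species: for unknown reasons, protein carrying it can run far above both natural forms and become diffuse during a long run.

Your cultures, however, receive phosphoserine itself, and no analog. The two forms you want to distinguish are exactly those for which the run was chosen, and resolving them is what the extra time is for. So yes, matching the standard and shifting down with phosphatase would be good evidence of phosphorylation. Keep your long run, load treated and untreated protein side by side, and read the bands as usual.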